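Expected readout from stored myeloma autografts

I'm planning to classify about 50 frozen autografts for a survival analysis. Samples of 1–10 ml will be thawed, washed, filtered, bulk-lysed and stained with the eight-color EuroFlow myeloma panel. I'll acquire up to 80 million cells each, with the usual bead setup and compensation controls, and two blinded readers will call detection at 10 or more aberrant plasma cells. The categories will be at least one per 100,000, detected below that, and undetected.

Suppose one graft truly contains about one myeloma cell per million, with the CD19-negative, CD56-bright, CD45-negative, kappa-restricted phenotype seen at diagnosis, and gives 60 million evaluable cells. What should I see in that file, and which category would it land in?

The number that matters is the expected event count: one per million in 60 million evaluable cells gives about 60 myeloma cells. The Poisson standard deviation is about 8, so most files would contain roughly 45 to 75.

Could cell loss or background change the call at such a low frequency? Losses shared by all cells leave the fraction unchanged. Thawing may cost plasma cells disproportionately and dim CD138, but about five-sixths would have to be selectively lost to fall below 10 events. In the other direction, reaching one per 100,000 takes 600 events. Debris and normal plasma cells are very unlikely to supply hundreds that match this combination of aberrant markers and light-chain restriction. There is a comfortable margin on both sides.

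You should see a small, coherent cluster of several dozen CD38-positive plasma cells that are CD19-negative, CD56-bright and CD45-negative, with kappa restriction in the light-chain tube. At about 0.0001% of cells, the graft lands in the category of detected below one per 100,000.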